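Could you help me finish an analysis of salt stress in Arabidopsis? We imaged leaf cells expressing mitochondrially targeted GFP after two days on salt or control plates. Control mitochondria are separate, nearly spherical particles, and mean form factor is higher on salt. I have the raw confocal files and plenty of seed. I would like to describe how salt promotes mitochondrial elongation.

First find out whether they got longer. Form factor is perimeter²/(4π × area), and your spherical controls lie near its minimum of 1. From there, a short rod and a sphere with a small bud can both reach about 1.5. Salt could therefore be fragmenting the mitochondria while raising their score. Aspect ratio will not settle this, because both shapes increase it.

1. Open the raw files and examine high scorers for tubules, buds, dumbbells and clumps. Necks narrower than roughly 200–250 nm may be invisible.
2. Repeat the treatment, taking matched leaves for confocal and transmission electron microscopy at the same time. This independent size measurement matters most.
3. Record maximum Feret diameter, the greatest distance between a profile's edges, for about 100–150 mitochondria per condition across several plants.
4. Compare full distributions as well as plant means, because sections cut organelles at arbitrary angles.

Describe elongation if profiles lengthen and tubules are continuous. If profiles shrink, the evidence favors fragmentation. Any statement about how often mitochondria fuse or divide needs live imaging.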